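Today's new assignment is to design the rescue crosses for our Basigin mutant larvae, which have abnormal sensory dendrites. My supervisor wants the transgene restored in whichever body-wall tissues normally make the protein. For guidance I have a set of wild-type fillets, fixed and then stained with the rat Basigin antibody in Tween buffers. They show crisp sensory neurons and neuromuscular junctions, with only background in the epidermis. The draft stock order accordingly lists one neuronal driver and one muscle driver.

Leaving out an epidermal driver assumes that these slides could have revealed epidermal Basigin. I cannot assume that. Once a fillet is fixed, this antibody can give a false negative in the epidermis alone, so crisp neurons offer no reassurance. Tween was the right choice, given the reported problem with Triton X-100, but it is insufficient. I could end up omitting the very tissue the dendrites grow against.

The expression map needs redoing with antibody first and fixative second. At the bench, that means opening wild-type larvae and bathing them, still unfixed, in primary for 15 minutes at room temperature. My starting mix is 1:100 in plain saline with no detergent. Next come three changes of PBS, each lasting 3 minutes, followed directly by 18 minutes of gentle shaking in room-temperature 4% paraformaldehyde. Only then do I wash, permeabilize and block in Tween-20. I'll try 0.3%, as there is no established optimum. Anti-HRP and anti-Coracle follow, and then I apply secondaries, wash and mount, keeping Triton out to the end.

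I want two comparison sets under identical imaging conditions, one fixed first and one lacking primary. If the dilution needs work, the epidermis is where I judge it. I expect cell outlines and some stretches along dendrites that share signal with Coracle.

Those stretches matter for the crosses, because either cell could supply the protein. Tagged Basigin expressed only in epidermis also follows dendrites, so I must not credit it all to neurons. The staining evidence is qualitative, internal pools will be invisible, and antibody on living cells may rearrange its target. I'll therefore compare my pattern with independent GFP protein traps.

Meanwhile, an epidermal driver goes on the order. Staining will identify the candidate tissues, and the rescue crosses will test where restoring Basigin actually corrects the dendrites.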